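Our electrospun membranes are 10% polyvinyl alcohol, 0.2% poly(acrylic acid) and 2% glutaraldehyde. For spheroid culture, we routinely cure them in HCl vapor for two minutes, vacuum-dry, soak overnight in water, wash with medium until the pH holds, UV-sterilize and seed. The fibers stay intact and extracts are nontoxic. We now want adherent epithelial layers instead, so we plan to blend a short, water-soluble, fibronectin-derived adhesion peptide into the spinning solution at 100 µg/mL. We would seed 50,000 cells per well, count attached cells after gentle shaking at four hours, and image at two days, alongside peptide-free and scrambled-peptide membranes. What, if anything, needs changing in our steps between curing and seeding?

Your routine already gives intact fibers and nontoxic extracts, and the peptide is only about 0.1% of the polymer mass, so I wouldn't expect it to upset either. UV seems a small concern too, since a typical RGD-type sequence barely absorbs at 254 nm. What's new is that a small, soluble molecule has to stay put through steps designed to remove small, soluble molecules.

Would the mesh hold it? Crosslinked PVA swells in water, and the peptide only has to travel perhaps a few hundred nanometers to leave a fiber. Even diffusing ten thousand times more slowly than in water, it would escape in seconds to minutes. Any attraction to the poly(acrylic acid) should weaken in salty medium, so it really needs a covalent anchor.

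Now, you do have plenty of glutaraldehyde, which might supply one. But the poly(acrylic acid) should make the spinning solution acidic, and HCl vapor is far more so. Those conditions favor acetals with PVA's abundant hydroxyls while leaving peptide amines protonated and poorly reactive. Simple imines that do form can hydrolyze during the soak. Some peptide may attach, but I'd expect much of it to wash out, and then all three membranes could look alike without your ever having tested the sequence.

Could we just shorten the soak? That would move the loss into the medium washes or the culture, where free peptide can compete for the very integrins you want to engage. You'd also weaken the step that clears acid and glutaraldehyde. So the soak should stay, and the peptide is better attached after it. Your poly(acrylic acid) offers a handle for that, with roughly a hundred or more carboxyls for every peptide you planned to add.

I'd therefore leave the peptide out of the spinning solution and cure, dry and soak as usual. Then activate the membranes with EDC and sulfo-NHS at about pH 5.5, rinse, and couple the peptide through a free amine at about pH 7.5. Quench, wash thoroughly, and resume your medium washes and UV, treating both control membranes the same way. Before committing cells, check with a labeled peptide that activated membranes retain more than unactivated ones through the final step, and then seed as you planned.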